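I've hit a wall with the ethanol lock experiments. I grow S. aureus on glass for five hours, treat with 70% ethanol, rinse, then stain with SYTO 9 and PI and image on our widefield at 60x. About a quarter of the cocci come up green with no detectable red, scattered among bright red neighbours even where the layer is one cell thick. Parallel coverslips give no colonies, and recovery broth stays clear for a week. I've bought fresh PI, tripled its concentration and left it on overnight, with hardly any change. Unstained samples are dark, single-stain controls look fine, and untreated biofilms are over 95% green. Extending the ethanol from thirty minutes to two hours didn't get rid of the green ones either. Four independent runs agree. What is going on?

Your green cells are almost certainly dead, and my best bet is that they have lost their nucleic acids, leaving extra PI nothing to bind. SYTO 9 can also stain the cell perimeter, where PI doesn't displace it, and widefield blurs that ring into a green dot. This doesn't happen in every setup, so test it directly.

1. Image one ethanol-treated field after adding DAPI, then PI, then SYTO 9, counting against phase contrast or brightfield. Empty cells should fluoresce only at the last step. Confirm hollow rings by structured illumination microscopy if available.
2. If virtually all are red before SYTO 9 goes in, it was masking the PI. Titrate SYTO 9 down to about 0.5 to 1 µM with 15 to 30 µM PI, or counterstain with DAPI.
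3. If a quarter take DAPI but not PI, they are probably dead but still excluding it, as ethanol can kill without making every envelope equally permeable. A brief lysostaphin treatment on a spare coverslip should turn them red if access is the problem.
4. Survivors that fail to grow are much less likely after two hours in 70% ethanol. Put the whole rinsed coverslip into broth, and spike a duplicate with under 100 CFU to exclude inhibitory carryover.

Report log reduction in CFU with its detection limit, supported by your regrowth results, and use the images for coverage and structure. Count hollow rings as damaged. I wouldn't report the green fraction as survival.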